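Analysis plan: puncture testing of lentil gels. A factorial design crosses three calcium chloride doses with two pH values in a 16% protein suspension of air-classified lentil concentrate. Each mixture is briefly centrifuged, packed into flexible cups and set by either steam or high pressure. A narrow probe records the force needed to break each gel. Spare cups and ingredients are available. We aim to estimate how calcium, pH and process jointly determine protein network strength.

A model fitted to puncture force alone could report a calcium-by-process interaction in network strength that really comes from air. Calcium or acid can weakly gel the mixture, holding bubbles through centrifugation. Steam heating merges them into voids, while pressure shrinks them. Voids start cracks under a probe just as they do between compression plates.

We will therefore cut and photograph gels from every combination. We will also measure their storage modulus, G′, which is less sensitive to voids, at 1 rad/s with a roughened plate, within the linear range found by a strain sweep. Unset mixtures whose loss modulus is below G′ will be flagged as likely to hold air.

The same factorial model will be fitted to force and G′. A rise in both will support reinforcement, and a fall in both without voids will suggest weakening. Lower force with steady G′ and larger voids will be reported as suspected defects.

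Because coarse aggregation could also contribute, we will remake those combinations, degassing before gently adding coagulant. This control is unvalidated, so we will confirm that voids decrease before interpreting any recovery.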